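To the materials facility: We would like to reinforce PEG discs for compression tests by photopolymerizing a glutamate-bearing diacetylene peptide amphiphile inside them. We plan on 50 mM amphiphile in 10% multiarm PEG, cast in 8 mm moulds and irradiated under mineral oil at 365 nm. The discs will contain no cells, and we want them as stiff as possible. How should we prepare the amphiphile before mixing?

Reply: Ultraviolet damage is the usual concern, but your discs hold nothing living. I would think harder about how strongly to drive assembly, since an open choice like that invites the maximum. Forcing a preparation beyond its optimum can leave you with less product. Chemists who label ketones in natural organic matter get almost as little labelling from a large reagent excess as from an underdose, for unknown reasons.

Your equivalent would be adding acid until the peptide gels. It would look well assembled, yet give less polymer and softer discs, and you might dismiss a good reinforcing agent. The likely explanation is that the monomers must meet in a specific orientation, which suppressing their charge can spoil.

Dissolve the amphiphile in water without added salt and start at pH 7, where it polymerizes well despite pipetting easily. Irradiate 5 mM portions at pH 5, 7 and 9, and compare absorbance integrated from 400 to 700 nm over an hour. Only a few pH values have been examined for this molecule, so refine around your best one. Bring every component to that pH, add the cross-linker last, let the matrix set, and irradiate. Base your choice on the polymer formed, since stiffness before irradiation won't identify the winner.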